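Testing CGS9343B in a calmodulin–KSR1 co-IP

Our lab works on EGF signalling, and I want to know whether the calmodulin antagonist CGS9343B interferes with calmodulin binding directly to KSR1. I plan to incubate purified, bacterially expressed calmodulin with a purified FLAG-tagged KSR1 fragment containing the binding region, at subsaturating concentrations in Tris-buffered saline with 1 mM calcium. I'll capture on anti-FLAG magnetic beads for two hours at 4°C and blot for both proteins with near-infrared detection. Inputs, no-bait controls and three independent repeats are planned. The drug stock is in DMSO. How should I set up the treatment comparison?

With two purified proteins, there is little besides the binding reaction for the drug to act on, so the main question is what else changes when you add it. The obvious thing is DMSO. Calmodulin grips its targets through hydrophobic surfaces, and solvent can shift that binding a little, so your reference should contain the same final DMSO concentration as every drug tube. Around 0.1 to 0.5% is reasonable if your stock allows it.

Calcium could matter because it opens the surfaces that both targets and antagonists bind, but 1 mM is ample, and micromolar drug will not appreciably change its availability. Too much protein could hide competition, but you have already chosen subsaturating concentrations, where a loss of affinity should show up as less recovered calmodulin.

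The remaining possibility is that the compound reduces capture of the FLAG fragment, which would lower the calmodulin signal without affecting the interaction. There is no particular reason to expect that, and you are blotting for both proteins anyway. Near-infrared detection lets you express calmodulin relative to the KSR1 recovered in each lane, while your no-bait controls show how much sticks to the beads alone. That possibility needs no extra experiment.

I would simply compare CGS9343B with matched DMSO vehicle. Split one calmodulin mixture in your calcium buffer, add vehicle or drug, leave it for twenty to thirty minutes, then add the KSR1 fragment and capture as planned. A short series such as 3, 10, 30 and 100 µM, made from stocks diluted so that each tube receives the same volume, should span the useful range for this antagonist. Wash all tubes identically in the calcium-containing buffer, and report the calmodulin to KSR1 ratio relative to vehicle within each of your three repeats. I am confident that this design answers your question: if calmodulin recovery falls with dose while bait recovery holds steady, you can conclude that the drug interferes with direct binding to this fragment.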